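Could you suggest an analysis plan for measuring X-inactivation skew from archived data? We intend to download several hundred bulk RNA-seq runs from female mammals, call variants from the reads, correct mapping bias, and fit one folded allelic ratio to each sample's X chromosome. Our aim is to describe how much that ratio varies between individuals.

Fit three chromosomes per sample: the X and the two autosomes that best match its size, keeping variant calling, SNP filters and model the same. For unknown reasons, a small minority of public samples show unequal allelic expression on autosomes too, even after reference-bias filtering. Silencing an X cannot produce that, so their X ratios don't establish skew, and including them would probably exaggerate the variation you want to describe. A folded estimate of 0.60 is a serviceable threshold. Remove every sample at or above it on either autosome, then build your distribution.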